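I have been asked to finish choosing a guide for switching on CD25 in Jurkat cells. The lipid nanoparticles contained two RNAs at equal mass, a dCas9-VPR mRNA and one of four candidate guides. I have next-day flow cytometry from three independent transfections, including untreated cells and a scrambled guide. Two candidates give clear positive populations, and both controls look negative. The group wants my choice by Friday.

Does the equal-mass mix matter here? It would with dCas9-SAM, where surplus MS2-p65-HSF1, supplied as its own mRNA, can turn on a promoter without a targeting guide and needs separate titration. These particles encode only dCas9-VPR, whose activation domains are fused to dCas9. There is no separate activator to dilute, so the SAM ratio does not apply, and the scrambled control is already at baseline.

I will analyse the data as usual: gate live single cells, subtract the scrambled percentage within each transfection, and recommend the guide with the strongest consistent response.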